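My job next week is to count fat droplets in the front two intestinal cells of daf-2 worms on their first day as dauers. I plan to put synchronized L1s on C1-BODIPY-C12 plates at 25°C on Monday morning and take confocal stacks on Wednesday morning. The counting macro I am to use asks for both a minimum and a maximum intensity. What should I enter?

I need a minimum just above background and no maximum. A ceiling would make sense if the brightest spots were gut granules, but in new daf-2 dauers fed this dye from L1 at 25°C, they are mostly lipid droplets. Capping intensity would delete the things I am counting. If I doubt that assignment, I can image daf-2; glo-4 dauers, which have no gut granules, with matching age, dye and settings. A pattern that persists there owes little to granules. The bright spots go into my droplet count.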